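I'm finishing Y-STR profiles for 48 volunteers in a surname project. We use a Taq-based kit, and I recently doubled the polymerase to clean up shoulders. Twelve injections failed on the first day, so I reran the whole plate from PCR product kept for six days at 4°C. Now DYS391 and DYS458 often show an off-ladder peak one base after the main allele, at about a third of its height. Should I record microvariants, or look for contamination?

Record neither yet. The likeliest explanation is that Taq added a second untemplated base to your A-tailed alleles in the refrigerator, helped by the extra enzyme.

First, open the 36 successful original traces. If they lack the extra peaks, use those calls. Reamplify the other twelve and inject them that day. Heat and fresh formamide will not repair the old product, and further waiting could leave just one convincing peak at the wrong size.

Next, make stabilization the last step of every PCR. Take your injection aliquot, then immediately put the remainder at −20°C, dilute it with three volumes of formamide, or bring it to about 3 mM EDTA. Expect protection for about a week, and verify anything longer.

Then lower the polymerase and final extension until they just eliminate the shoulder one base below each allele.

Finally, refrigerate untreated and EDTA-treated aliquots for six days. With N as the fresh allele size and H as height, calculate H(N+1)/[H(N) + H(N+1)]. Your present ratio corresponds to 25% conversion. Growth only without EDTA supports the diagnosis. The mechanism is inferred rather than confirmed by sequencing, and kits differ, so check every locus.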